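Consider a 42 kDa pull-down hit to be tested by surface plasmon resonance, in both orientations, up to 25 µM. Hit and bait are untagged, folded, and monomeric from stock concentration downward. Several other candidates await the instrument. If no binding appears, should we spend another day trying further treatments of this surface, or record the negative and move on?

Coupling to the chip might block a binding site, but testing both orientations gives each protein a turn free in solution. A subtler issue is that a protein found in lysate is being judged in purified form, where self-association can enclose a site and silence it. Concealment by a fold or partner may similarly explain why an antibody against an enzyme's precursor misses vesicles that a general antibody stains.

With a homodimeric hit, this matters: bait may bind only the free subunit, probably at the interface, and one should dissociate the immobilized dimer with a pH pulse before rejecting it. But that requires a second subunit, and both these proteins are single chains at every concentration used. A pulse would have nothing to remove.

Take the second course. Run the series from about 0.05 to 25 µM each way, and if both are negative, drop the hit and start on the next candidate.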